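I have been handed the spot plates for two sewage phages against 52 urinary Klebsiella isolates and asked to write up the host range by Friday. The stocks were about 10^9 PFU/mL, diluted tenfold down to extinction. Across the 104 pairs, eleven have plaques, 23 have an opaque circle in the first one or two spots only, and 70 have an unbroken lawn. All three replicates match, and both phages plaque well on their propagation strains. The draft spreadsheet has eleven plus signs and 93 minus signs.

Those 23 circles fade out without ever breaking into plaques, so I cannot give them minus signs yet. Capsule depolymerase would look like this, as could bacteriocins, abortive infection or lysis from without. But so would a phage that produces progeny and spreads too poorly to make a plaque before the lawn matures. Matching replicates and good control plaques fit every one of these explanations.

I expect most to be non-productive, so plus signs would be wrong too. Still, even a handful of missed hosts matters beside eleven positives, and a phage that makes no plaques can sometimes multiply a thousandfold in broth. There is little evidence on how often this happens, so I need to test each pair.

1. I will rescore the sheet as plaques, zone only or no effect, calculating efficiency of plating only from countable plaques.
2. For each of the 23 pairs, I will infect exponential-phase broth at about 0.1 phage per cell and take a starting titre. A heavier dose could hide progeny and cause lysis from without.
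3. The cultures will shake at 37 °C for 24 hours, beside phage in medium alone, phage with its propagation strain, and uninfected isolate to catch resident phages.
4. I will remove the cells and count plaques on the propagation strain.
5. I will calculate log10(final titre / starting titre) for duplicates in at least two independent runs. A rise must recur and exceed both titration error and any cell-free change. Borderline pairs get another run.
6. Positives enter the host range as "amplified in broth without forming plaques". The remainder become "no amplification detected under these conditions".

If this is unfinished on Friday, I will report eleven confirmed pairs and 23 undetermined ones, explaining that spots cannot distinguish non-productive effects from replication without plaques. Any claim about suppressing growth would need separate killing curves.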